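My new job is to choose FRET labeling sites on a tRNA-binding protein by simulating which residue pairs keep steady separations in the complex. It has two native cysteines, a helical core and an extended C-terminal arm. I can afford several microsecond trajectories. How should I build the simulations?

I'll be rejecting sites because they move, so I need the movement to belong to the molecule. Lightly anchored segments are sensitive to how a model weighs solvation against packing, and a small error can set them adrift. If the arm unravels or the tRNA's elbow opens artificially, I'll overestimate distance variation and discard good sites.

That makes water a real choice. Polarizable O3P with ff19SB/OL3 can disorganize a bound protein from its termini and loops within hundreds of nanoseconds, probably through that sort of misweighting. I'll use fixed charges, but OPC can disrupt interfaces and intricate RNA folds over microseconds, so it needs a comparison.

I'll start four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, logging interface and elbow contacts through every extension. I'll inspect the arm for damage whenever distances broaden, and shortlist pairs that stay steady in intact complexes under both setups.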